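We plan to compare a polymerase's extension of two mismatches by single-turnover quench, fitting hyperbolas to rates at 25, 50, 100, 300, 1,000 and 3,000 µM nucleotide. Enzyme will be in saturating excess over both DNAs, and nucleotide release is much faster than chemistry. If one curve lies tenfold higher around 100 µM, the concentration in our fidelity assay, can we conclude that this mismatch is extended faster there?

Most people would ask whether the enzyme simply binds one DNA better, but you are saturating both. A subtler issue is that you are imposing a one-site curve, whose constants will soak up any additional effect of concentration. In slow mismatch extension, the midpoint can land well above the net Kd, possibly because a second nucleotide boosts incorporation.

That could happen with either of your substrates, but it misleads only when the midpoint is interpreted as affinity. Your question concerns speed at 100 µM, which you will measure directly. Any boost at that concentration is a real part of the rate you want.

So yes, run the series as planned. Report the two rates at 100 µM with their errors, and conclude that one mismatch is extended about ten times faster under those conditions.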